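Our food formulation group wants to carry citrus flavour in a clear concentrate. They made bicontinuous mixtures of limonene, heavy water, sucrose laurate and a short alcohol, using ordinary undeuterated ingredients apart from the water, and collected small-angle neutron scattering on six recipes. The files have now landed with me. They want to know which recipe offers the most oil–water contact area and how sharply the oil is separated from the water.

Test each tail for a plateau, and compare its area with the domain size, before ranking anything. That is my rule here because sucrose headgroups are bulky, hydrated and full of hydrogen. They probably add a film-like signal, which a one-step Porod fit absorbs as extra area and reduced roughness. The mechanism is unproven and would need contrast variation to check.

My order of work is this:

1. I obtain the period d and correlation length ξ by Teubner–Strey fitting.
2. I fix the background independently, subtract it, and fit I = Kq⁻⁴exp(−q²t²).
3. I check that q⁴exp(q²t²)I levels off beyond the peak, trying plausible backgrounds and t values without shrinking the range.
4. I compute S/V = πφ(1−φ)K/∫q²I dq, where φ is limonene's share of the oil-plus-water volume.
5. I treat (d/2)(S/V)/[φ(1−φ)] well above 6–7 as a sign of inflated area.

Recipes that level off get apparent values, and I won't call a small t a sharp boundary. For the others I'll give only d, ξ and the model-dependent estimate S/V ≈ 14φ(1−φ)/d.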